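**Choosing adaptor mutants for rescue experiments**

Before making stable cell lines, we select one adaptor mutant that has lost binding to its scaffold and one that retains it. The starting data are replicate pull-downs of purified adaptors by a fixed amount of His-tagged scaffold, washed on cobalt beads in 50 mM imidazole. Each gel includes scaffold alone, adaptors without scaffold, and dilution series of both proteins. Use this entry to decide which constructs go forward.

Most people would first rank the mutants by adaptor band divided by scaffold band. That can promote a defective mutant to the role of binding-competent control. If good binders help the scaffold survive washing, they get larger denominators, and the differences shrink.

1. Convert bands to pmol with their own dilution series, because proteins stain differently.
2. Compare scaffold recovery with and without each adaptor across replicates. The frequency of this effect is unknown, so every pair needs checking. Divide by recovered scaffold only if it is independent of adaptor.
3. Subtract the adaptor recovered without scaffold at each dose, to remove sticking to beads.
4. Rank by corrected mutant divided by corrected wild type, with dose, scaffold input, beads, washes and loading matched. This keeps variable retention out of the denominator.
5. Show scaffold recovery beside the ranking, and repeat the calculation per recovered scaffold to reveal which choices depend on normalization.
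6. Confirm both candidates using another capture method before making cell lines, because these scores are not affinities and can differ between formats.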